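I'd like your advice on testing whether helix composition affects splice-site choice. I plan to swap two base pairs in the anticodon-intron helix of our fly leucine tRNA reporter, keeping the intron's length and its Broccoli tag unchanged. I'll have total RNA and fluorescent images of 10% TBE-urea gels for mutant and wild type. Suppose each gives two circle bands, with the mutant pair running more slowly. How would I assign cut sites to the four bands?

Your wild type would have two bands as well, which is how this reporter normally runs, with no alternative junction detected. Extending its helix by two A-U pairs also slows the circle without changing the junction. Assigning cuts by position could therefore report mis-splicing that never occurred. Your swaps are a different mutation and may really move a cut, so settle it by sequence.

1. Write out both circles assuming unchanged cuts. With substitutions alone, their predicted lengths should be equal.

2. Reverse transcribe both RNAs and amplify across the junction with divergent primers, which face away from each other on the linear intron. A ladder of products separated by one circle length supports circularity.

3. Sequence the products. Align wild-type reads to the wild-type precursor and mutant reads to the mutant precursor, so that your designed changes aren't mistaken for splicing changes. Retained exon bases or lost intron bases indicate altered boundaries.

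4. Test the upper and lower bands individually before saying that they share a junction. A bulk read may represent only one, and the other could be something this assay misses, such as linear intron. I would first try excising all four bands and sequencing each separately. Matching reads won't establish that all are intact circles, because a nicked circle or material carried over from the adjacent band gives the same junction.

The causes of the known shift and doublet remain unknown. You can mention different folding or modification as possibilities, but neither has been shown.

While you wait for sequences, say only that migration differs and the cause is undetermined. If the junctions differ, map the new boundaries. If they match, given your equal predicted lengths, report a shift of unknown cause with no detected change in splice sites.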